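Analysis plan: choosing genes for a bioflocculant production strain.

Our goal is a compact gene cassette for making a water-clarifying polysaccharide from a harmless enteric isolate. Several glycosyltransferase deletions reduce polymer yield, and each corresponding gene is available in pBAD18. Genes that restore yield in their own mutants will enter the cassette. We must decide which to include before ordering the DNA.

Selection will begin with uninduced cultures, because leakage can restore yield while induction can suppress it, wrongly excluding a needed gene. Each construct and empty vector will be assayed in mutant and parent, without glucose, at zero and 0.2% arabinose. We will compare density-normalized yields at equivalent growth phases.

Repeatable rescue under either condition earns inclusion. Failure is uninterpretable wherever the construct also reduces parental yield or growth. Since this effect's generality is unknown, every candidate gets that check. Unrescued mutants will receive a single native-promoter copy before we drop their genes.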